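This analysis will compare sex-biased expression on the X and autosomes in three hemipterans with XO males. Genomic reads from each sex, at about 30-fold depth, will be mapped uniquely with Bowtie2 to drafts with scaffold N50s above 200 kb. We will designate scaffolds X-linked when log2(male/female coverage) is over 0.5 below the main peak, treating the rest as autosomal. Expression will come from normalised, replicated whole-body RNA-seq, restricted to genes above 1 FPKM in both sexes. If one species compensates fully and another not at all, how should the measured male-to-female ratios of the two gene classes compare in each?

An XO male has one X for every two copies of each autosome, so X scaffolds should sit one log2 unit below the main coverage peak. The cutoff lies halfway between. DNA extraction, shearing and amplification can favour certain sequences, but they act on the same sequences in both sexes and largely cancel in the ratio. Unique mapping likewise removes repeats from both, and there is no Y to contribute misleading reads.

Intermediate scaffolds could still mix the classes. At 30-fold depth, however, a long scaffold collects thousands of reads, making sampling noise far smaller than the 0.5 margin. Ambiguity should mostly affect short, repetitive or chimeric scaffolds holding a minority of genes. Even if 10% of the assigned X genes were autosomal, an uncompensated mean log2 ratio would move only from −1 to about −0.9. Concealing the difference would require wholesale misassignment.

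On the RNA side, extraction and library reagents have no evident way to select transcripts by chromosome. Homogenising whole bodies does include gonads, whose sex-biased genes broaden the distributions and may shift the X median modestly. Such a shift would have to approach twofold across most X genes to reverse the reading, which is unlikely among genes expressed in both sexes.

The numerical handling has similarly small effects. The 1 FPKM filter removes some weak X genes whose male expression has been halved, slightly softening the deficit. Normalisation may lift all male values a little in the uncompensated species, but leaves the ratio between X and autosomes intact.

The fully compensating species should therefore show overlapping X and autosomal distributions, both centred near a male-to-female ratio of 1. In the uncompensated species, autosomal genes should remain near 1 while X-linked genes centre near 0.5, roughly one log2 unit lower.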